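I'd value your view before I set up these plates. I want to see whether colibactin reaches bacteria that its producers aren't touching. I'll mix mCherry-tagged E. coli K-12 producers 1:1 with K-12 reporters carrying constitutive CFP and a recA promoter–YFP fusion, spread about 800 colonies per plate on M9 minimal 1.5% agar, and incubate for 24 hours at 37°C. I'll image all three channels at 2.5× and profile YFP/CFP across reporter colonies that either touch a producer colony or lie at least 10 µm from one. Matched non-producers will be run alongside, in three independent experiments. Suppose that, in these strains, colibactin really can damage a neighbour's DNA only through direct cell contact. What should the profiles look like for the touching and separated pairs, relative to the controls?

Touching reporter colonies should show raised YFP/CFP at the boundary with the producer, falling to baseline farther in. Separated colonies should be flat and indistinguishable from the non-producer controls, even on the side facing a producer.

Under your assumption, only cells that have met a producer get the extra DNA damage, so I'd expect a narrow bright band along the junction. It will look somewhat wider than one cell, because induced cells and their descendants retain YFP as they are pushed around, and the image is blurred at 2.5×. Non-producer pairs should stay near baseline whether they touch or not, and they will show you any effect of crowding or colony edges on the ratio.

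Could a few producers, too sparse to see, swarm across a gap and make contact anyway? They would have to move over the agar surface, and E. coli swarming needs soft, moist agar, roughly 0.5%, and rich nutrients. K-12 on 1.5% M9 agar advances by growth, as a compact edge that you can see in the mCherry channel. Hidden swarmers aren't a realistic source of signal here, so you can treat a clearly resolved gap as a real one.

I'd set the plates up as planned. Contact dependence predicts induction only at producer junctions, whereas reproducible induction across gaps, fading with distance and absent with non-producers, would argue against it.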